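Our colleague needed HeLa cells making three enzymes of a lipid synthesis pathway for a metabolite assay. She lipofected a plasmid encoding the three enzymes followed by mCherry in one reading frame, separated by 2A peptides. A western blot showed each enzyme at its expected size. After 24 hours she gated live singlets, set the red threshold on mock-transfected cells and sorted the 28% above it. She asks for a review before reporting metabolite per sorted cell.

The question for review is whether red fluorescence can stand for all three enzymes. It could not if they had been delivered on separate plasmids. In such mixtures, cells often express some plasmids and miss others despite abundant uptake, and roughly half of the expressing cells may lack part of a three-plasmid set. Each plasmid then needs its own reporter, with sorting on every color.

Here, however, there is one plasmid and one reading frame. The enzymes and mCherry come from the same transcript, with mCherry translated last, so a red cell is expressing the construct that encodes the entire pathway. There is no second plasmid for it to miss. The blot also shows that the enzymes are produced as separate proteins.

Her single gate is therefore appropriate, and mock-transfected cells are a suitable control for it. Extra colors or a correction for partial expression would add nothing. She should rerun a small aliquot to confirm sort purity, as with any sort, then divide the metabolite amount by the number of cells collected and report it.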